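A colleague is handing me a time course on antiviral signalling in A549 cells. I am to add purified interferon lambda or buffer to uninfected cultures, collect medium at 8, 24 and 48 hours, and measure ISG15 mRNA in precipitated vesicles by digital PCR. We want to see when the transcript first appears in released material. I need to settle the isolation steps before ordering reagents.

Would anything viral end up in these pellets? With West Nile-infected A549 medium it would, and because heating alone leaves viral RNA, I would include RNase A during the 56°C incubation and test the pellet afterwards. But my cultures receive only a purified protein or buffer. An antiviral response does not create viral RNA, and none of these samples has to match an infected one. That treatment could cost me cargo with nothing viral to remove. I will clarify each harvest, precipitate it directly and handle every time point alike.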